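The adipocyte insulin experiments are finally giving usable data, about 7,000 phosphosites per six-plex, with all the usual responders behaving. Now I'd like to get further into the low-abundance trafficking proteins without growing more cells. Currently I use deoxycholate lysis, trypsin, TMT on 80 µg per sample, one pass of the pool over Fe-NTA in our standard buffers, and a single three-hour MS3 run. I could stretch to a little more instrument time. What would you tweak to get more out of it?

I'd fractionate the enriched phosphopeptides, since a single run is probably limited by complexity. Use a high-pH C18 StageTip, collect eight steps from about 5 to 50% acetonitrile, and combine them into four 90-minute runs. Keep the flow-through, which can contain hydrophilic phosphopeptides. Expect perhaps 1.5 to 2 times the sites for six hours of gradient.

Also check your Fe-NTA loading, since standard buffers can let TMT-labeled phosphopeptides through without affecting ratios. Dry and desalt the flow-through, reload it on fresh Fe-NTA in 0.5% aqueous acetic acid (about pH 3), and combine the eluates before fractionating. The gain may vary by resin, so compare both loading buffers on a split pool before switching.

If you can't spare six hours, try high-resolution MS2 on two fractions. It usually identifies more than MS3, but compresses ratios, so compare your known insulin responders.

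For particular trafficking proteins that remain missing, add an inclusion list built from published adipocyte phosphopeptides, remembering the TMT mass. Check first that their sites fall on tryptic peptides of a detectable length.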